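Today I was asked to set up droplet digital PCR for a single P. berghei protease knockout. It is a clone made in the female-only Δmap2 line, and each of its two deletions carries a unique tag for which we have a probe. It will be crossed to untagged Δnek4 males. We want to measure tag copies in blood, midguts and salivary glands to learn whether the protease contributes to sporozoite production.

Before I attribute any loss to the protease, I need to know whether the other deletion matters after mating. Counting droplets leaves the genetics unchanged. With Δnek4 males, the Δmap2 tag can account for a reliable half of the tags in blood but a reduced, unstable portion in oocysts and glands. Low gland counts alone would therefore be ambiguous.

I will run both probes on each replicate at each stage and calculate background copies/(background + target copies). One copy of each tag per mutant predicts 0.5, and the blood replicates will show how much scatter to tolerate.

With only one target, a real protease defect could push that fraction upward and conceal a background defect. I therefore also want a control cross with the second tag at a neutral, unlinked site. If its fraction falls or swings in mosquitoes, the parent line is unsuitable.

My recommendation is to rebuild the knockout in Δhap2 and treat any Δmap2 result as tentative. That preference rests on little evidence, so the new parent gets the same test, all the way to day 21 glands.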